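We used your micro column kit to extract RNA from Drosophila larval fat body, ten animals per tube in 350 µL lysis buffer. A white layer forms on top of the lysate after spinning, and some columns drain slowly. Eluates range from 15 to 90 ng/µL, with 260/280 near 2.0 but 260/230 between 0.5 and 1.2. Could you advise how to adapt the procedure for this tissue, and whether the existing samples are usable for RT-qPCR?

Your existing samples are probably usable for RT-qPCR. A low 260/230 with a normal 260/280 usually reflects guanidine salt carryover, which looks worse in dilute eluates and often has little effect. The white layer is lipid, the likely cause of the slow columns.

For future preparations, homogenise thoroughly and spin at full speed for 3 minutes before adding ethanol. Transfer the clear lysate from beneath the fat to a fresh tube, avoiding the pellet, and repeat if it is cloudy. Scale the ethanol to the volume recovered. Include DNase treatment, add an extra wash with the final wash buffer, and spin the column dry in a fresh collection tube. If drainage remains slow, use five animals or double the lysis buffer. Failing that, extract with a phenol-guanidine reagent and chloroform, then load the aqueous phase, mixed with ethanol, onto the column.

To check your current RNA, reverse transcribe one of the lowest-ratio samples undiluted and diluted fivefold, then amplify a reference gene such as RpL32. A gap of about 2.3 cycles means you can proceed, while a clearly smaller one indicates inhibition, which dilution or a column cleanup should resolve. Use equal input throughout (100 ng should suit your weakest eluate) and include no-RT controls.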